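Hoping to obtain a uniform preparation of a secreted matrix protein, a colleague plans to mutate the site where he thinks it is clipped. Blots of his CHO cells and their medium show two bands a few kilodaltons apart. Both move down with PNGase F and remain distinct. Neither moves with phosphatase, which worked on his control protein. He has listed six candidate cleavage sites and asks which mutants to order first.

Most people would start with the site whose cleavage best matches the size difference. That assumes the lower band is a fragment, which these digests have not established. On an N-glycosylated protein, a gap caused by phosphate can persist through either treatment and close only after both. The glycans may obscure the shift, or glycans or folding may protect the phosphate, however well the control responds. All six mutants could therefore target a cut that never happens.

He should hold the order and prepare four matched aliquots each of lysate and medium, receiving no enzyme, phosphatase, PNGase F, or both. All need protease inhibitors and no phosphatase inhibitors. The order is denaturation, nonionic detergent to counter the SDS, deglycosylation, and finally phosphatase with cofactors.

The decision rests on whether phosphatase closes the gap left by PNGase F. If it does, with total signal preserved and the merging blocked by phosphatase inhibitors, he should map phosphosites instead. If complete double digestion leaves two bands, cleavage mutants become more reasonable, although O-glycans, alternative initiation and resistant phosphate remain candidates.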